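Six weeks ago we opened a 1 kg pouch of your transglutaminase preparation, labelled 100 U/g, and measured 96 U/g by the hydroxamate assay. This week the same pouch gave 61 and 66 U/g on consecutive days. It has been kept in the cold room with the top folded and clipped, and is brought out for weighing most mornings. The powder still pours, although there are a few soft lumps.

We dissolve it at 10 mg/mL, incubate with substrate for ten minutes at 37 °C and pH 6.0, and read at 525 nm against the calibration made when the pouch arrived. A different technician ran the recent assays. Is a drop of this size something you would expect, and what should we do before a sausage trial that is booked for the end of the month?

Losing a third is more than we would expect in dry, sealed storage, but plausible in a clipped pouch. Opening it cold draws condensation, and the lumps suggest moisture damage. The old calibration or a difference in technique could also contribute.

To tell these apart, have both technicians assay this pouch alongside an unopened one, using fresh reagents and a new glutamic acid γ-monohydroxamate curve. If only the opened pouch is low, it has deteriorated. If both are low, both recover or the technicians disagree, suspect the assay.

Order a fresh pouch now for the trial. Let it reach room temperature before opening, then vacuum seal and freeze single-use portions. If you must use the old powder, assay it the day before and dose by activity, currently about 1.5 times the weight.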